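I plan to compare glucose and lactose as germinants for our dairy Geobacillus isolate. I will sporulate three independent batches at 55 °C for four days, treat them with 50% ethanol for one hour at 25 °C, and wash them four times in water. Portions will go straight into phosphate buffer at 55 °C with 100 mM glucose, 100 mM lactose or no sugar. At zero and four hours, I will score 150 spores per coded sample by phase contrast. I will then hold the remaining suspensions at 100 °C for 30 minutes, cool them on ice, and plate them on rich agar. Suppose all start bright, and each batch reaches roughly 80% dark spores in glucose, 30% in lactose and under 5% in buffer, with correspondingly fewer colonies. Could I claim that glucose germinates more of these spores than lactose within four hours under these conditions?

With 150 spores scored, each of your sugar percentages carries a standard error of three or four points. A fifty-point gap in three independent batches, read from coded samples, is well beyond counting noise or observer bias.

Phase darkening could mislead if it reflected damage from the preparation, but all the spores start bright and fewer than 5% turn dark in buffer at the same temperature. Four washes, each leaving perhaps a twentieth of the liquid behind, would reduce the ethanol to well under a thousandth of a percent. The ethanol treatment might alter how responsive the spores are, but both sugars receive the same treated batches, so it is simply one of your stated conditions.

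The plating gives you a separate check. Dormant Geobacillus spores should withstand 100 °C for 30 minutes, whereas germinated ones will die. Boiling can also activate dormant spores and improve their recovery, but every suspension gets that treatment, and it comes after the microscopy. Could growth inflate the dark count? Phosphate and sugar provide no nitrogen source for appreciable multiplication, and growth would not explain the matching loss of heat-resistant colonies.

The lactose result is open to more than one explanation. At 100 mM, even 0.1% contamination with glucose would supply about 100 µM, and any enzymatic cleavage of lactose could add more. Some of that 30% might therefore be a response to glucose. This would matter if you claimed that lactose itself is a germinant, but it would tend to narrow the gap you see, so it cannot account for glucose coming out ahead. The two solutions also have nearly the same osmolarity. Lactose might catch up later, which your four-hour wording already allows for.

You could make the claim as you have phrased it, and I see no reason to add to the experiment. Given those results, I would have little doubt that glucose germinates more of these spores than lactose within four hours under your conditions.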